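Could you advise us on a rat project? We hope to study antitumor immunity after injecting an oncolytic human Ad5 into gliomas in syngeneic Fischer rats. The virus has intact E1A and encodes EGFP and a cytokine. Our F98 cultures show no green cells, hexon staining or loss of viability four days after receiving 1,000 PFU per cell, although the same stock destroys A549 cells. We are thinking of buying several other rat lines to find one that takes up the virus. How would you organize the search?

Start by testing F98 for E1A, because you may already have a usable line. None of your assays would detect an infection that stalls after early gene expression. Mouse tumor cells can lack EGFP, hexon and killing, yet express E1A, increase surface MHC I and CD80, and respond in vivo. That knowledge rests on a single mouse line and backbone, so here is how to find out whether it holds in your rat cells.

1. Expose F98, any other candidates and A549 to 0, 10, 100 and 1,000 PFU per cell. Wash and harvest an extra sample immediately to measure what the inoculum contributes.

2. Run E1A Western blots on lysates taken at 24 and 48 hours. If a band is doubtful, use RT-qPCR with a control lacking reverse transcriptase. Viral DNA is no substitute, since particles stuck to the surface contain it too.

3. Retain every line with newly made E1A, however dark it looks. This is the decision that matters most. Abandon F98 only if E1A is undetectable at 1,000 PFU per cell while A549 is positive.

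4. Follow EGFP, cytokine, hexon and viability through day four to learn what each line can model. A line that makes no cytokine cannot test your payload, and questions about lysis or spread need cells that support them.

5. At about 100 PFU per cell, when E1A is detectable, stain live cells with antibodies to rat MHC I and CD80. Analyze them regardless of EGFP. Subtract background from each median, divide treated by mock, and do this in three independent experiments.

6. In immunocompetent rats, compare vehicle, live armed virus, UV-inactivated virus and unarmed vector, then test immune dependence by CD8 depletion. The mouse starting regimen is five intratumoral doses of 7.5 × 10^8 PFU, but dosing in rat brain needs its own tolerability pilot.

I would hold the order until you have seen the blot.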